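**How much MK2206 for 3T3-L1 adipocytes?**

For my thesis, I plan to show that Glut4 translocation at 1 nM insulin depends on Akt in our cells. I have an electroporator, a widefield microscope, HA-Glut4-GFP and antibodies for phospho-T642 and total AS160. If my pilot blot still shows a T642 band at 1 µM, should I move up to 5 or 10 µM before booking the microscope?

Book the microscope first. In these cells at 1 nM insulin, MK2206 can shut down translocation completely while reducing T642 phosphorylation only in part, and 1 µM is a workable dose. Why the phosphorylation survives is unknown, though transport might need a threshold amount. Labs don't all see the same relationship, so check yours once, starting with this procedure.

1. Electroporate the reporter. For the rescue group, combine 45 µg of reporter with 30 µg of plasmid encoding Akt2-W80A, which resists the drug.
2. Withdraw serum for 2 hours.
3. Add vehicle or MK2206 at 0.01, 0.03, 0.1, 0.3, 1 and 3 µM for 60 minutes. Then incubate for 30 minutes with or without 1 nM insulin.
4. Fix and stain for HA without permeabilizing, so that only surface reporter is labeled. Subtract background in both channels and measure HA/GFP in at least 50 cells for each condition.
5. Blot identically treated dishes and divide phospho-T642 by total AS160, keeping both signals within the linear range.
6. For each assay, calculate the fraction remaining as (insulin with drug − basal) / (insulin with vehicle − basal). If the blot's fraction stays up after translocation reaches zero, dosing by blot would use too much. If it reaches zero first, dosing by blot would use too little.
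7. Find the lowest dose that brings translocation to basal. Because your claim concerns Akt, confirm that Akt2-W80A restores the response at that dose and doesn't alter it without drug. If there is no rescue, check expression and try a lower dose.

The mutant resists up to 1 µM, and its rescue establishes that the block in that range comes from Akt inhibition. You couldn't count on that control at 5 or 10 µM. A phospho-Akt blot is still a good way to confirm that the drug reached the pathway.

If your two curves fall together, use the T642 blot for everyday checks. If they separate, keep the dose from step 7 and accept the band.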